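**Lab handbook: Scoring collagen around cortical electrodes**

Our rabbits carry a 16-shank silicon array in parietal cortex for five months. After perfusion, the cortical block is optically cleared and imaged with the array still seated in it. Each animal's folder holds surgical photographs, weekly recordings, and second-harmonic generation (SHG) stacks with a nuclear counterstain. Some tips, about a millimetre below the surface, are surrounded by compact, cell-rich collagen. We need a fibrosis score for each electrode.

Score this collagen directly as encapsulation. Its origin needs extra work when an array has been pulled out, because normal pia also gives SHG and can slip over the tips during withdrawal. One then matches its vessels to a pre-insertion photograph and consults the recordings. These arrays were never withdrawn, so that transfer cannot have happened.

1. Locate the cortical surface and each tip in side views. This separates the normal surface membranes from deposits at recording depth.
2. Set a threshold using cortex at the same depth, away from the implant. Signal weakens with depth, so a shallow reference would bias the score.
3. Exclude the surface meninges and ordinary vessel walls, since both contain collagen without any injury.
4. Divide collagen-positive volume by total tissue volume within a fixed radius of each tip. Keep that radius for all animals so that scores are comparable.
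5. Report the fraction for each electrode alongside nuclear density, because SHG alone does not show how cellular the capsule is.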